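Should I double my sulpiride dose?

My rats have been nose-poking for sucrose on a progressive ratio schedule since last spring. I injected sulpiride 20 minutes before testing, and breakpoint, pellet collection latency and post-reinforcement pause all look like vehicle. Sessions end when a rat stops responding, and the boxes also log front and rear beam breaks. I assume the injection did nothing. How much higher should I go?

Every outcome you have checked is something your rats have rehearsed for months, including fetching the pellet. Such cued routines can withstand dopamine blockade that already reduces spontaneous movement. Sulpiride enters the brain poorly, so your short delay could well produce that kind of marginal exposure.

Before changing the dose, export the beam counts. Divide each by that session's duration, since a rat that works longer has more time to cross beams. Then calculate drug minus vehicle for each rat, keeping front and rear separate and using the vehicle days from this experiment. Activity can drop by something like a quarter while the task measures stay put.

If the rates have fallen, treat the dose as active and pilot a longer wait, such as 40 minutes, before giving more. Reduced movement alone will not prove that the drug acted in the brain.

The evidence for this pattern is thin and comes from mice, and training is only a plausible explanation. Your beam records will let you check whether it appears in your rats.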